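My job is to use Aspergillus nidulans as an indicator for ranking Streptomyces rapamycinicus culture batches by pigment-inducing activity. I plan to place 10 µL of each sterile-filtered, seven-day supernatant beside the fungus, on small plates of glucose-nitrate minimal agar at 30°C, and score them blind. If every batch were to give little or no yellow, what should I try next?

The obvious worry is that live bacteria might carry over and confuse the ranking, but filtration removes them.

What concerns me more is that I give a fixed dose to a population of unrestricted size. Whenever extra users tap the same stock, less remains for any one of them. Yeast mismatch repair in a tube offers a reminder: a sensor protein nearly shuts down the polymerase's background activity, possibly by monopolising a clamp they share.

My drop of inducer would be the clamp, with all the hyphae contending for it. Even minimal agar grows mycelium so dense that induction is barely visible, possibly for that reason. I could discard active batches, and richer medium would probably make matters worse.

So I would next make the indicator sparse. I would pour agar with no added carbon or nitrogen and feed the fungus only from a 15 mm plug of minimal agar, inoculated with 1 µL of spores at 5 × 10⁶/mL. Each filtrate would be tested against the thin mycelium spreading from it. Filtrate gives weaker colour than a live colony, so I would include a positive control with the bacterium on its own M79 plug, as well as the fungus alone.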